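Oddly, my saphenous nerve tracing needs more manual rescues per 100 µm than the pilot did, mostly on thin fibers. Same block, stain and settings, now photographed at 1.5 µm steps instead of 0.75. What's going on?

The doubled step is almost certainly responsible. Most tracers carry a point or outline from one image into the next and need it to land inside the same axon. Thick axons tolerate a longer step, but below about 4 µm inner diameter, slight wandering, shape change or misalignment puts the seed on myelin or a neighbor. Failures per image can more than double, so you get more rescues from half as many images. Plan on tracing every section for thin fibers, even if you only need their paths.

To confirm it, rerun the pilot using only every second image and compare rescues per 100 µm on the same fibers.

- If the rate rises to match the new run, return to 0.75 µm by photographing the skipped sections, starting with the worst stretches.
- If it stays low, flick between the new images to check alignment. Whole groups of fibers shifting together call for registering again or checking for lost sections.
- If alignment is good, compare focus on the thin fibers and look for a stretch where they run more obliquely, such as near a branch. Retake soft images and sample oblique stretches more closely.

If the intermediate sections aren't available, trace the large fibers first and exclude them, then match the thin ones by predicted position, size and neighbors. Also trace a sample backward, because wider steps cause more silent swaps into adjacent fibers, which your rescue count won't show.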